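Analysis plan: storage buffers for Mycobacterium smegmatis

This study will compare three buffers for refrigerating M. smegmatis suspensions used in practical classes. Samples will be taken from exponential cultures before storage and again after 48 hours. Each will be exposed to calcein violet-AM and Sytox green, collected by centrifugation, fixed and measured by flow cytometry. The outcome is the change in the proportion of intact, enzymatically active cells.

Unstained cells will determine the calcein threshold. The Sytox limit will enclose the full live cluster in dual-stained, pre-storage samples, because unstained limits can misclassify healthy cells.

We anticipate starting values near 90–95% calcein-only and 0–5% Sytox-only. No loading or fixation correction will be applied, since neither causes substantial loss in M. tuberculosis. A baseline of 60–70% will trigger a review of gating and culture age, particularly if double-positives are abundant. Transfer to M. smegmatis is unconfirmed, so defined mixtures of fresh and heat-killed cells will be checked first.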